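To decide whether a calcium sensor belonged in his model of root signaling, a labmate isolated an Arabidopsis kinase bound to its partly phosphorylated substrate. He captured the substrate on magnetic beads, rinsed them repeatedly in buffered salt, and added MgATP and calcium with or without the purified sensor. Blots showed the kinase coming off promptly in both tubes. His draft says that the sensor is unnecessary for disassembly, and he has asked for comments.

The conclusion is premature because the rinses may have done the sensor's job. Each phosphate transfer leaves ADP in the kinase, and a regulator can work by hastening its exit. Once rinsing has drained the pocket, ATP binds freely and such a regulator appears useless.

He should repeat the assay with one batch of beads preincubated in 10 µM ADP and 10 mM MgCl₂, alongside a batch given magnesium alone. The incubation is long enough when extending it no longer suppresses ATP-only release. With no intervening rinse, aliquots should receive buffer, sensor, 100 µM ATP, or sensor plus ATP, all at equal calcium. Since free ADP competes with ATP, their ratio needs titrating and then matching between loaded tubes. He can start with a 15-minute time course at 16 °C, expressing kinase per bead-bound substrate relative to time zero.

If ADP stabilizes the complex and the sensor restores ATP-dependent release, the sensor belongs in his model. This behavior is known from one animal complex and may not carry over. Only if ADP makes no difference should he pursue missing plant proteins or membranes.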